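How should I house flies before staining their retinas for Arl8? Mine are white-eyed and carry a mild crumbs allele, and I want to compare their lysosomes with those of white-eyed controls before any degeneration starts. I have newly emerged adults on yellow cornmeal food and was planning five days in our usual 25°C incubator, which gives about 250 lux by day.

**Best answer:** Give them 12-hour days at 2,100–2,500 lux, measured at the vials, with fully dark nights. The phenotype needs light, so 250 lux risks a false negative, although the true minimum is unknown. This mutant's retina stays intact for ten days on the bright cycle. Keep the nights, because constant light makes controls cluster too. Check that control Arl8 spots form rows, which appear reliably only with bright days, and confirm intact rhabdomeres with phalloidin. Pilot other mutants separately, since some degenerate despite dark nights.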